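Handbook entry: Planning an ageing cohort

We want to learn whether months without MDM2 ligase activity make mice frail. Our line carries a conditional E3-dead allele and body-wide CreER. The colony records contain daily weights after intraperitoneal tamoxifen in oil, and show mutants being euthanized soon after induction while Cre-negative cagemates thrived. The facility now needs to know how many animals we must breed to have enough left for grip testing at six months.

Do not calculate breeding numbers from those losses. With this allele, abdominal dosing can severely injure the gut of mice that would otherwise live for months, probably by stressing it while p53 builds up. Cre-negative cagemates cannot reveal this, because the injury needs both the allele and the procedure.

1. Get subcutaneous dosing onto the animal protocol. This change matters most, as it can remove the early losses without reducing recombination.
2. Give mice over 20 g a dose of 3 mg on day 1 and 2 mg on days 2–4. Volume is dose divided by concentration, so a 20 mg/mL stock means 150 µL and then 100 µL daily. Vary the site on the back and look for leaks, which reduce the dose.
3. Start with a few mutants and Cre-positive wild-type littermates, weighed daily. The supporting evidence is sparse and does not reach six months, so we need our own estimate of attrition.
4. Collect tissues 5 and 10 days after the first dose. Gut structure should be close to normal, with p21 in gut and spleen rising and then subsiding while p53 remains high.
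5. Verify switching by allele-specific PCR and p53 accumulation, ideally with a Cre reporter, because failed induction also yields healthy mice. Conditional Mdm2 deletion, if available, is a positive control and should cause weight loss by about day 4.
6. Assay plasma lipase, ALT and AST. Pancreas and liver respond later, and injury there can hide behind a normal weight.
7. Follow the remaining pilot mice, then divide the number needed for testing by the fraction expected to remain. Use both sexes and log hernias separately, since treated males of any genotype can develop them around day 60.
8. Recheck recombination at the end, because repopulation by unswitched cells could mask frailty.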